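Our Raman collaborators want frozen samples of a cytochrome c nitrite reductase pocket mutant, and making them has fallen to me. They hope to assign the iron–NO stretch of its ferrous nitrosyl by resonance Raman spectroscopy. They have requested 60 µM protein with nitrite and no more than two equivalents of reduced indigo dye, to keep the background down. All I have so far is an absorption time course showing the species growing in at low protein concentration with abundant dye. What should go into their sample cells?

The dye limit matters most, whichever instrument reads the sample. With abundant dye, any heme that loses NO gets recycled to the nitrosyl. With two equivalents, that recycling soon stops, and I could ship samples with only a third to a half of the sites filled. A large excess of free NO, supplied after reduction, should hold the binding equilibrium on the bound side.

I mustn't rush, either. Mutants may accumulate nitrosyl for more than an hour, seemingly because gradual release of the proximal ligand draws an uphill reduction along.

My NO source will be DEANO (diethylamine NONOate), kept as a 20 mM stock in oxygen-free dilute NaOH at pH 11 or above so that it releases NO only on reaching the buffer. The amounts below have little testing behind them, so I'll first scale everything to 10 µM protein in a sealed 1 mm cell. After donor goes in, I'll note when the heme's gain at 375–380 nm and loss near 410 nm level off. Dye color would mislead me, because turnover changes it too.

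For the real batch, I'll use anaerobic 50 mM HEPES at pH 7 and calculate for a final 500 µL containing 60 µM protein, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate. Those components will sit in 455 µL for 30 minutes. Then 45 µL of stock brings DEANO to 1.8 mM. The vial stays capped for 60 more minutes, or as long as my rehearsal indicates, before I load and freeze the cells anaerobically. A duplicate batch gets frozen just before the donor step.

Raman intensity won't readily give occupancy, so portions of both go into EPR tubes for double integration against Cu-EDTA, unsaturated, near 100 K. Donor should bring the count toward one spin per site with little change in shape. I'll look for the five-coordinate triplet at g = 2.01 and broad feature near 2.07, and simulate any six-coordinate share, since a shift would affect the vibrational assignments. I'll also warn our collaborators that this mainly five-coordinate product may not be a catalytic intermediate.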